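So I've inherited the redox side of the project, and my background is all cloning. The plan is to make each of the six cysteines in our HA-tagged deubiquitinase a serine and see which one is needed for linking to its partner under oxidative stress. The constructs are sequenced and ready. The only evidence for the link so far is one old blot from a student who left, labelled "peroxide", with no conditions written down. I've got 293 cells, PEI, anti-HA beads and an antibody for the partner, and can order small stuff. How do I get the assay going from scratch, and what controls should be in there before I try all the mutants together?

Start by reproducing the link with wild type alone. Transfect 293 cells in six-well plates with 1 to 2 µg DNA per well and three times that mass of PEI. After 24 to 36 hours, try 0, 0.1, 0.5 and 1 mM fresh peroxide for 5 and 15 minutes in serum-free, pyruvate-free medium.

Run this pilot in both low-glucose (1 g/L) and high-glucose (4.5 g/L) DMEM. High glucose can hide some peroxide-induced disulfides, probably by supplying NADPH to reduce them, though yours may be unaffected. Use each glucose level from a few days before transfection through treatment, since switching only for the exposure may not help.

Rinse in cold PBS with 20 mM fresh N-ethylmaleimide (NEM), which blocks free cysteines so disulfides can't form or shuffle afterwards. Lyse in 1% Triton buffer with 40 mM NEM and protease inhibitors, without DTT. Save some input, bind the rest to HA beads for two hours and elute in non-reducing sample buffer. Run half with 100 mM DTT, well away from the other lanes, and blot for HA and the partner.

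You want a peroxide-induced band near their combined mass that both antibodies detect and DTT removes. Include peroxide-treated empty vector cells, which also reveal bead antibody bands near 150 kDa. If nothing appears, try 0.5 mM diamide, scale up or co-express the partner.

Once it works three times, fix the cell density and medium and run the mutants beside wild type, each with and without peroxide, normalizing to recovered HA. If one loses the link, check that it still folds, ideally by its activity. The catalytic cysteine is a strong candidate, but that mutant will be inactive regardless.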